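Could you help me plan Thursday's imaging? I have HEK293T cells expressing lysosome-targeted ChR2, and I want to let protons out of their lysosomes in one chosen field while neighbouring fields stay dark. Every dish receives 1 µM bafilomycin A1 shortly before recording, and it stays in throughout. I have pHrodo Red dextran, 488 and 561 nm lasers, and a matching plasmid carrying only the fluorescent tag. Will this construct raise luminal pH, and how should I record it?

Yes, ChR2 suits this experiment. It misleads when V-ATPase is running, because activation then acidifies lysosomes, possibly by relieving the voltage that opposes pumping. Your dishes all contain bafilomycin, so the pump cannot outweigh the leak. Opening the channel should let protons out and raise pH, as you intend.

1. Load the ChR2 cells and the tag-only cells with 10 µg/ml pHrodo Red dextran for six hours. Wash and chase for one hour so that the dye reaches lysosomes. This reporter is a good choice because reading pHluorin would activate the channel.
2. Add bafilomycin at the same interval before each recording. The drug gradually dissipates acidity by itself, so check that the puncta are still bright enough to show a further fall.
3. Find your cells with as little blue light as possible, then record a baseline using 561 nm excitation alone.
4. Stimulate the chosen field at 488 nm and follow the red signal for several minutes. pHrodo dims as pH rises, so expect a decline.
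5. Record unstimulated ChR2 fields and identically illuminated tag-only cells on the same schedule. These show how much dimming comes from the drug and from bleaching. Use the lowest laser power that clearly separates the stimulated ChR2 cells from both.
6. Calculate F/F0 for each cell, where F is background-subtracted fluorescence and F0 is its mean before stimulation. Plot the three groups together and repeat with independent transfections.

A light-dependent fall beyond the controls can be read straightforwardly as alkalinisation. Report it as relative fluorescence unless you calibrate the dye against known pH values. The recording will not tell you how long the shift persists unless you continue imaging after the blue light stops, so extend it if that matters to you. Otherwise, go ahead with the construct you have.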